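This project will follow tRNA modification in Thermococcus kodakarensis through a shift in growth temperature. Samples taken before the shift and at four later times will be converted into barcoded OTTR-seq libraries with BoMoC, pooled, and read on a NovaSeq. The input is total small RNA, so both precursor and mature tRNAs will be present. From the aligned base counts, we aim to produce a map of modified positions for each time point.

**Calling rule.** A high-confidence site must have adjusted p < 0.05 and misincorporation above 10% at G or C, or above 5% at A or U. Background at G and C often passes 5%, and these bases dominate GC-rich tRNAs, so a shared 5% threshold would inflate every map. Even a base-specific test admits the noisier unmodified sites when coverage is deep. Agreement across time points offers no protection, since systematic errors recur.

**Steps for each library.**

1. We will set precursor reads aside and compute k/n at each mature position, where k is the non-reference count and n is coverage.
2. Each reference base will receive a background level t, the 75th percentile of its rates.
3. We will calculate p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg adjustment.
4. We will apply the calling rule. Significant sites below their cutoff will form a moderate-confidence table, expected to contain both noise and partial or weakly detected modifications.
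5. Recurring shadow signals near strong modifications or in short repeats will be removed, using patterns learned from tRNAs with known maps. Proximity alone will not justify removal, since m¹I57 and m¹A58 can coexist.

**Validation.** The cutoffs have no independently measured error rate. We will therefore plot each base's rates on a log scale, separating known modifications from other sites, and raise any cutoff that much of the background exceeds. Scattered G/C calls barely above 10% at unannotated positions will be treated as suspect. We will confirm recovery of expected strong signals, such as m²₂G26 and m¹G37, and compare the misincorporated bases at borderline sites with known modifications in a relative.

**Reporting.** Calls at G6 and G26 will be labeled modified G. Uncalled positions may still carry pseudouridine, dihydrouridine or ribose methylation, which this assay largely misses.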